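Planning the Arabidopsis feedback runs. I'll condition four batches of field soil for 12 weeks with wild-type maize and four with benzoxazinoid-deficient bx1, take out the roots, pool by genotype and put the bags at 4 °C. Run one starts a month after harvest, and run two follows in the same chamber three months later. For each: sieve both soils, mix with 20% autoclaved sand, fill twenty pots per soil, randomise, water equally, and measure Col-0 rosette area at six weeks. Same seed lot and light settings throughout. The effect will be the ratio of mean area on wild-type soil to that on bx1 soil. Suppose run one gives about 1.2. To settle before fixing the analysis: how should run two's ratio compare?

Run two should give a similar ratio, roughly 1.2, with the plants on wild-type soil again ahead.

The one systematic difference is that the soil will have spent four months in the cold instead of one. For that to matter, the extra three months would have to erase much of the difference between the two soils. At 4 °C, microbial growth and chemical turnover are slow, and there are no living roots to steer the communities in a new direction. Short-lived residues will largely have declined before run one, so that run already reflects the more durable part of the legacy. Both soils also share the same storage, and general changes such as a little nitrogen mineralisation should mostly cancel in the ratio. Slight fading is possible, but loss or reversal is unlikely.

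Sampling noise should matter more. Assuming plant-to-plant variation of about 20%, twenty pots per soil gives a rough standard error of 0.08 on each ratio, so 1.1 or 1.3 would be unremarkable. I will analyse log rosette area across both runs, with soil as the treatment and run as a block.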